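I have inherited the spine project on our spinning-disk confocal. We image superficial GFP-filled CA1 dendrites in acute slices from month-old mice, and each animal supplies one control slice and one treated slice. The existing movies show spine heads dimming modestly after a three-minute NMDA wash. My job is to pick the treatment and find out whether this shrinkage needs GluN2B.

These movies arise because a smaller spine holds less GFP, and the spine gets smaller because agonist binding signals through the GluN2B tail. Ion flow is unnecessary. Neither the confocal nor the paired design changes that.

My first instinct was Ro 25-6981, but it acts at the amino-terminal domain and lets agonist bind. I could halve the current, see identical shrinkage in each pair, and dismiss the right subunit. I need competition at the glutamate site, so I will order conantokin-G.

One slice per mouse will get 2 µM, starting 40 minutes before baseline and never washed out, while its partner gets vehicle. I will normalize background-subtracted spine intensity to baseline, correct for overall dimming, and discard runs with fitted baseline drift above 7%. Each mouse then gives me one paired difference at 50–60 minutes.

If most shrinkage disappears, that supports GluN2B dependence, although uncertain peptide selectivity makes a knockout worth pursuing. I will also check that MK-801 spares shrinkage on this rig.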